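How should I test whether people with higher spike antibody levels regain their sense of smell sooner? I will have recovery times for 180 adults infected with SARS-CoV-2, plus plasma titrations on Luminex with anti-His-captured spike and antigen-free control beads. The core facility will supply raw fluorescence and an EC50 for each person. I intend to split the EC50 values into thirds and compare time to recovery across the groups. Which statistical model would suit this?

Your groups would be defined by EC50 from tag-captured spike beads, and that needs fixing before you choose a model. In this assay, EC50 agrees weakly or not at all with an independent quantitative antibody test. The likely cause is that plateaus differ by orders of magnitude, while EC50 records only each curve's own midpoint. Your top third could contain many people with little antibody, and a real association with recovery could disappear.

Use the raw fluorescence. Subtract the antigen-free bead signal at each dilution, then calculate the area under the curve against log dilution, over the same range for everyone. This area agrees well with independent measurement. So does single-dilution signal, which you can express as log(spike signal / empty-bead signal) at 1/100. Ask the core to titrate a positive pool on every plate so that you can track drift.

Both scores give an order, so avoid claiming an effect per doubling of antibody. Form your thirds from curve area, then compare recovery with a time-to-event model that allows for people who have not yet recovered.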